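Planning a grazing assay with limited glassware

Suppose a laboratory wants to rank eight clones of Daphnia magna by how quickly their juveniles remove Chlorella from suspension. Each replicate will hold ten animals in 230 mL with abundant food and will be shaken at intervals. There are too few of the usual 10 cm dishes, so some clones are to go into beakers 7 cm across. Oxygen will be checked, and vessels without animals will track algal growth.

The same 230 mL stands about 3 cm deep in a dish and 6 cm deep in a beaker. Young Daphnia magna rest more, swim more slowly and clear less algae in the taller, narrower column, so the clones assigned to beakers would be ranked unfairly. This happens even when oxygen and grazer-free algal densities match, which means the planned controls cannot vouch for the design.

The best course is to use one vessel type, fill depth and shaking schedule, if necessary over several runs that each include every clone. If both types must be used, compare them first.

1. Decide what difference in clearance would disturb the ranking, for example 10%.
2. Prepare six grazed and six grazer-free vessels of each type from one algal suspension.
3. Stock the grazed vessels with equal numbers of similarly sized juveniles from one clone.
4. Run all 24 simultaneously under the same light and mixing. Keep the algae evenly suspended, without assuming that this removes the effect.
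5. Calculate clearance per animal as F = V ln(B/G)/(Nt). Here V is volume, N is animal number, t is time, G is the final algal density in the grazed vessel, and B is the mean final density in grazer-free vessels of that type.
6. Calculate a confidence interval for the difference in mean clearance between types.

This procedure shows whether the setups differ, but it does not reveal why. If the interval excludes differences as large as the chosen limit in both directions, use either vessel under these conditions. If it includes both trivial and important differences, add replicates. If the difference is large enough to matter, keep to one type, or put every clone in both and include geometry as a factor.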